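Antibody blots are meant to identify proteins by size and reactivity. After DNA damage, some cells lose focal adhesion kinase and gain a smaller reactive band, apparently a cleavage product. It is actually a separately made protein identical to the kinase's tail. Molecules with different histories can thus give the same band.

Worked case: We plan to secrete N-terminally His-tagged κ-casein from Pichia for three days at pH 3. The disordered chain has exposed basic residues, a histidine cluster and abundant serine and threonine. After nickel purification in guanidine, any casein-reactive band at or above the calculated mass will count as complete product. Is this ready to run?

Again size and one antibody must distinguish relatives, so whatever fits expectations will be accepted. Here, though, the error is reversed. Whereas the kinase's relative passes for a fragment, a casein fragment passes for a whole protein, and intact yield is overstated.

The plan needs revision, because O-mannosylation can slow a cleaved chain far more than shortening speeds it. Even denaturing nickel purification can retain tagless pieces, probably through neighbouring histidines. Run anti-tag and anti-casein blots together, preferably on constructs tagged at either end. Determine each major band's start by Edman degradation, and allow 110 Da per residue from there to the construct's end to estimate its maximum polypeptide mass. Accept only bands with both ends accounted for.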